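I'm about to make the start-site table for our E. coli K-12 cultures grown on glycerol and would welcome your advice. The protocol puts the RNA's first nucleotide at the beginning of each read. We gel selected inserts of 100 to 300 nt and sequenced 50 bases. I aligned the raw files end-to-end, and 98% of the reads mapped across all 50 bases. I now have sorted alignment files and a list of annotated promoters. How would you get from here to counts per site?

The usual move is to count the first base of each existing alignment, and that is right here. Trimming and prefix rescue matter when short inserts slip past the gel, so that reads enter the adapter and fail to align. Since 98% of your raw reads mapped over their whole length, there is no sizable lost group to recover.

Go ahead and tally 5′ positions by strand, using the rightmost coordinate for reverse-strand reads. Share multimapping reads equally among their best locations, retain unique-only totals, and compare the peaks with your annotated promoters.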